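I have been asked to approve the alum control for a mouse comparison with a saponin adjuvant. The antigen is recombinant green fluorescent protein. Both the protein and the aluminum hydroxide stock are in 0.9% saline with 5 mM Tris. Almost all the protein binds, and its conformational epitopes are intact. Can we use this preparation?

A hasty approval could exaggerate the saponin's advantage if the good binding came from a nearly salt-free buffer. Alum prepared that way can hold its antigen and still raise little antibody, so I check what the final mixture contains.

Both of our stocks are in 0.9% saline. Mixing them in any proportion leaves about 154 mM NaCl, which is already near physiological. That concern does not apply, and I have no reason to reformulate. I will approve the control as prepared and compare the antibody responses as planned.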